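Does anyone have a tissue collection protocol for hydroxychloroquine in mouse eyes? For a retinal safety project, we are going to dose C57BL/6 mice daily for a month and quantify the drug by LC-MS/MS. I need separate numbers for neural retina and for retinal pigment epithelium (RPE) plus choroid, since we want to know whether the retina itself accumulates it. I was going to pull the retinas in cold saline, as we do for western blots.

I would add a short formalin fixation first. Hydroxychloroquine builds up in melanin, so black specks that are harmless on a blot can look like retinal accumulation. With 100-fold more drug per gram in RPE-choroid, a retina that is 99% pure reads double. In pigmented rats, fixing leaves the retina almost free of that tissue, and the impression from handling is that unfixed eyes leave more behind. Start from the rat conditions for your mice.

1. Settle the extraction beforehand. Mix 1 µM drug with Sepia melanin at 1 mg/mL, wait two hours, spin it down and find which solvent releases most from the pellet. Ethanol:water (4:1) with 100 mM ammonium hydroxide helps for levofloxacin and is one candidate.
2. If you want fluids, collect them between euthanasia and enucleation. Rats give about 10 µL of aqueous by 30G syringe and 6 µL of vitreous by capillary, so expect less and use finer tools.
3. Immerse each globe in 2 mL of 10% neutral buffered formalin, and keep it at room temperature for 90 minutes.
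4. Dissect away the anterior parts and leftover vitreous, then free the retina. Inspect it under the microscope, tweeze off pigment and abandon pieces that stay dark. Take the most care here.
5. Separate the RPE-choroid from the sclera. If you assay sclera, its residual pigment will make it read high.
6. Measure what fixation costs, since in rats it ranges from almost nothing to about half the posterior concentration. In roughly three dosed mice, fix one eye and process the opposite eye fresh, with the back of each eye left whole. Compare tissue weights and drug amounts, and run the used fixative as a sample. A change in retina alone could escape this, so describe retinal levels as approximate.

Where the two sides match, proceed with fixed eyes and say that they matched. Where the fixed side is heavier or holds less drug, still use fixed eyes for the layers, and give that difference with your accumulation results.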